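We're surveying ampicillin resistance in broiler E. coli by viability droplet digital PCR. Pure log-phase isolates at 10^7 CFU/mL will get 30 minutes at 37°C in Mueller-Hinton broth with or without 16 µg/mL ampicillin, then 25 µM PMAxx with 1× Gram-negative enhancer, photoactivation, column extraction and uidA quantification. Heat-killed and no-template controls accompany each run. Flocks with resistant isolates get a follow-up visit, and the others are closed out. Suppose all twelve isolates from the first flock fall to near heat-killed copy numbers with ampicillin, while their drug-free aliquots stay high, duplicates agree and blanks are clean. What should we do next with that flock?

Twelve susceptible isolates would close this flock out, so we should ask what else could give us that pattern. Failed amplification or generally toxic dye treatment seems unlikely, because the drug-free aliquots went through the same steps and stayed high. Ampicillin shouldn't inhibit PCR after column extraction, either. Twelve colonies could miss a rare resistant strain, but that is a sampling limit we accept across the survey.

What we have measured is whether DNA remains protected from dye after thirty minutes of drug followed by enhancer. Resistance means being able to grow over many hours. In broiler E. coli it usually comes from a periplasmic beta-lactamase, and at ten million cells per millilitre that enzyme can progressively clear the ampicillin. A resistant population might suffer some early wall stress, destroy the drug, repair itself and grow. Our measurement would come before that recovery.

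Would temporary stress really look like death? Strong enzyme producers may never be injured at all. But the enhancer is there to help dye cross Gram-negative envelopes, and it could make a weakened, recoverable cell permeable while sparing an untreated one. Neither our heat-killed nor our drug-free controls test that combination, and duplicates would simply repeat the error. We also have reason to be surprised by the result. Ampicillin resistance is common in broilers, and near-complete killing within half an hour, at only a few times a typical susceptible MIC, is remarkably fast for all twelve isolates. They may truly be susceptible, but we haven't shown that a resistant one would read differently.

We'll keep the flock open and put these same twelve isolates through standard overnight broth microdilution, while running a known beta-lactamase-producing E. coli through the exact PCR workflow. False susceptibility is a risk we can't yet size, though we're quite sure it justifies a day's delay. If any isolate is resistant by MIC we book the visit, and otherwise we close the flock out.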